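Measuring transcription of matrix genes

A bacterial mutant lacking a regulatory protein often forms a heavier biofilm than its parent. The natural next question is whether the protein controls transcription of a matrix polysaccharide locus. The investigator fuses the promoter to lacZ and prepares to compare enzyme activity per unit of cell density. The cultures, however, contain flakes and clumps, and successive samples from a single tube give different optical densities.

The customary remedy is to delete a matrix biosynthesis gene from both strains, which assumes that the deletion leaves the regulator's influence unchanged. Yet losing an enzyme can alter that influence even when no other regulatory gene is touched. Apparent repression may then be almost absent from matrix-producing cells. How often this happens is unknown, so check each system directly.

Assay the reporter in wild type, the regulator mutant, the matrix mutant and the double mutant, side by side under biofilm-forming conditions. **Conclusions about normal biofilms must rest on the two strains with an intact pathway.**

Homogenize each entire culture and confirm that repeated samples match. Miller units equal 1000 × (A420 − 1.75 × A550) / (minutes × milliliters assayed × OD600). Where clumps survive, use thorough lysis and total protein normalization throughout.

For each background, state the regulator's effect as a ratio and a difference, then test the interaction by two-way ANOVA on log activity. An effect confined to the matrix mutant should be confirmed in rebuilt strains and labeled background dependent. If the intact pair barely differs, examine other matrix components with deletions and reporters.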